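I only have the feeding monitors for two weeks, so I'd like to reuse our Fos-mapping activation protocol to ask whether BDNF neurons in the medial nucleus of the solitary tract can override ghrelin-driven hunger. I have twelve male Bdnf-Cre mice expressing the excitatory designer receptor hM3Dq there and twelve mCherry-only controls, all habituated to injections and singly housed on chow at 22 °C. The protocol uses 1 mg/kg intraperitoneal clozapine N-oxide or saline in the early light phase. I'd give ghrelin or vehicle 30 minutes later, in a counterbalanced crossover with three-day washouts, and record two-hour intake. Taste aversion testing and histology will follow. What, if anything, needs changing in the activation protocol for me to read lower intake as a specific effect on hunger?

I need lower intake to mean less hunger, so what else could produce it? Clozapine N-oxide and its conversion to clozapine are covered by the mCherry mice receiving the same dose. Habituation deals with injection stress, and counterbalancing with three-day washouts handles order and acute carryover. Early light-phase intake is low, but ghrelin should lift it enough to reveal suppression. Taste aversion will address malaise, and histology will address targeting.

What about the strength of activation? A Fos protocol only has to make neurons fire convincingly, and needn't leave a mouse able to eat normally. The solitary tract nucleus also regulates cardiovascular function, breathing and thermogenesis, and 1 mg/kg can drive hM3Dq strongly for hours. These mice are alone at 22 °C, well below thermoneutrality, so they depend on continuous heat production. If activation suppresses that or lowers blood pressure, they could be cold and inactive by the time ghrelin arrives, and stay so throughout the test.

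I don't know that these neurons do this, but would the design catch it? The mCherry mice wouldn't, because the effect would need the receptor. Taste aversion needn't accompany a torpor-like state, and the monitors would simply record less eating. So this alternative survives, and it would look just like overriding ghrelin.

Warming the room would alter feeding and leave other autonomic effects unaddressed, while picking a lower dose blindly would only be a guess. Titration needs no feeding monitors, though, and the four crossover sessions need only about ten to thirteen days, so the schedule can hold if I titrate beforehand.

I would therefore not carry over 1 mg/kg untested. First I'd compare saline with roughly 0.1, 0.3 and 1 mg/kg in home cages, following temperature and movement for two and a half hours and weighing food after ghrelin. Then I'd run the crossover at the lowest dose that reduces eating while sparing both measures, recording them again during testing. If no dose separates these effects, I'd report reduced intake without calling it specific to hunger.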